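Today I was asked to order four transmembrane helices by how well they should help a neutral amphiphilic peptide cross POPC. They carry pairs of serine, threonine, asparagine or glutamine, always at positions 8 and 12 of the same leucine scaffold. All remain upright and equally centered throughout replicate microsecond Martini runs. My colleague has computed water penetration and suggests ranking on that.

Would water mislead me here? It does when polar residues sit at different depths, because central ones ease crossing by depleting lipid tails while staying dry. Then I would need to prioritize a central tail count. But these pairs occupy the same positions in equally centered helices, so only residue type changes. Water penetration is a reasonable guide, and I will rank from wettest to driest, with replica errors. Experience with such proxies is mixed across labs, so I will check the favorite against the runner-up with a free-energy calculation.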